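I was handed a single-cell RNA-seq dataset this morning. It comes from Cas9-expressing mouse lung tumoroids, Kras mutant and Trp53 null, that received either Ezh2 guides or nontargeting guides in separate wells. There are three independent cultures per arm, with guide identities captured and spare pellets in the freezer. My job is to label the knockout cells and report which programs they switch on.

My first thought was to label cells by a Hox score, but that borrows an expectation from monolayers. In these tumoroids, Hox promoters should keep H3K27me3 after Ezh2 loss, so I would discard real knockouts as unedited. Neither Cas9 nor single-cell sequencing changes that biology.

I will label by guide instead, and have the pellets blotted for EZH2 and global H3K27me3. Next I will sum counts per culture and look at Hox before filtering. If both arms are essentially at zero, I will write "unexpressed" and give no ratio.

The response should lie among lung lineage genes such as Foxp2. To call targets, I need a tumoroid H3K27me3 map and, ideally, sorted tumor cells. I will keep genes that rise in both systems, analyzed separately (log fold change above 0.5, FDR below 0.05), and whose peaks drop by half or more. Active EZH2 should then repress them, while a catalytically dead version should not.

This expectation comes from a single model, so I will also check the map for retained Hox peaks.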